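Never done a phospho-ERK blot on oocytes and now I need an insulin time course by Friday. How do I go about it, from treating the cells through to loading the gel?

I'd treat pools of ten oocytes, snap-freeze them at each time point and load about half an oocyte to one oocyte per lane. The main difference from cultured cells is that you must remove the yolk before adding SDS, or it will distort the lanes.

1. Rest defolliculated stage V to VI oocytes overnight at 18 °C in serum-free ND96. Use one frog per time course, and discard any with a white maturation spot.

2. Rinse into K⁺-free ND96 (replace the KCl with NaCl), since removing K⁺ tends to strengthen the oocyte's insulin response. Add 1 µM insulin in this medium with 0.1% BSA at room temperature. Sample at 0, 5, 15, 30, 60 and 120 minutes, plus four hours because ERK can rise late. K⁺-free medium is unphysiological, so include vehicle controls in it at 30 minutes and the last point, plus a 30 minute insulin and vehicle pair in ordinary ND96.

3. For a positive control, treat some overnight with 10 µM progesterone in ordinary ND96 and pick those with a white spot, which have strongly phosphorylated ERK.

4. At each point, rinse quickly in the matching cold buffer, transfer to a tube, remove all liquid and freeze on dry ice. Store at −80 °C.

5. Lyse by pipetting on ice in 100 µL per pool of 20 mM Tris pH 7.5, 150 mM NaCl, 1% NP-40 and 1 mM EDTA. Include fresh protease inhibitors, 1 mM orthovanadate, 25 mM NaF and 25 mM β-glycerophosphate.

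6. Spin at 15,000 g for 10 minutes at 4 °C. Collect the clear layer between the lipid cap and yolk pellet, and spin again if cloudy.

7. Mix 60 µL with 20 µL of 4× reducing sample buffer, heat at 95 °C for five minutes and load 10 µL on a 10% gel.

Expect one band near 42 kDa rather than the mammalian doublet. Block in BSA and run a duplicate gel for total ERK. Save spare lysate for phospho-Akt, which is a better check of early insulin signaling if ERK stays flat.

To finish by Friday, start the progesterone control Tuesday, treat Wednesday and run the gel Thursday, leaving the primary antibody on overnight.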